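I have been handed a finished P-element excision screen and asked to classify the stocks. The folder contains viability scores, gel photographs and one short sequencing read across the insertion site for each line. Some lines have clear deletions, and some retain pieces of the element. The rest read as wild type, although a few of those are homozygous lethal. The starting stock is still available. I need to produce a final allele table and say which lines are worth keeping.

Where a deletion explains the phenotype, breakpoints and rescue should do. The wild-type reads need more thought. I am tempted to write "precise" and blame any lethality on background, but a small indel could sit a kilobase or two beyond those primers. I could be throwing away real alleles. The evidence is too slight to give me odds, so I will look directly.

For the unexplained lethals and any intended control, I need homozygous DNA, using nonfluorescent embryos from GFP-balanced stocks where necessary. I will tile the whole gene and promoter, going no less than 2 kb each way from the insertion. Every fragment gets sequenced, however normal its band looks. The starting stock, background strain and other alleles get the same treatment so that I can subtract inherited polymorphisms. Anything unique gets a second, independent PCR.

Alongside that, I will cross the lethals to a spanning deficiency, other alleles and mutants in adjacent genes, then test gene assignments by rescue. For now, those stocks stay, and their entries read "site intact, flanks unread, cause unknown."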